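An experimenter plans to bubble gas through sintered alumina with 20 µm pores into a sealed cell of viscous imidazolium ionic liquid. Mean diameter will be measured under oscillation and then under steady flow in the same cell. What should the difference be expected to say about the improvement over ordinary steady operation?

It may understate the improvement. Call the original steady diameter D and the oscillatory diameter P, so the desired difference is D − P. After oscillation, steady flow gives (1 − f)D, where f can be about one third, for reasons still uncertain. The planned subtraction therefore yields (D − P) − fD. If P were D/2 and f one third, two thirds of the difference would vanish.

Since f is not known beforehand, measure D directly. Start clean and dry, record stable steady flow before any oscillation, then measure P at matched outlet flow. Keep later steady readings as a separate condition.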